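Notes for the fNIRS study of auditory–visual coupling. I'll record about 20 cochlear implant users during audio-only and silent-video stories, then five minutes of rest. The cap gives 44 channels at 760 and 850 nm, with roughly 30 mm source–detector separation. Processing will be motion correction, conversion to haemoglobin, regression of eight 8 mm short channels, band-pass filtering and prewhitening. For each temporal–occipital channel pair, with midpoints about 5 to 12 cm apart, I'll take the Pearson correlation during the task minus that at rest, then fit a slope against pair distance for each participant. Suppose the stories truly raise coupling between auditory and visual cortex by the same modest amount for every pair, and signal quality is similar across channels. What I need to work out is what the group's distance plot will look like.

The signal begins as shared neural activity, becomes a local haemoglobin change, and is sampled by light that also crosses scalp and skull. Only part of each channel's signal is cortical, so the measured coupling will be attenuated. With similar signal quality across channels, that loss reduces the effect about equally at all distances.

Neighbouring channels could share tissue or optodes, inflating their correlation and leaving less room for an increase. However, 30 mm channels with midpoints at least 5 cm apart share no optode and very little sampled cortex. Any remaining baseline gradient largely cancels in the subtraction. Compression near the correlation ceiling would require high resting values, which are unlikely between these regions after cleaning and prewhitening.

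Scalp and systemic fluctuations also enter the signal. Short-channel regression removes much of this contribution, and subtracting rest removes most of what is stable across conditions. A tilt would require a residual that both changes with the task and varies with pair distance, at a size comparable to the neural effect. Broad arousal changes are more likely to shift all pairs together. Filtering and prewhitening then discard or reweight frequencies, changing the size of the correlations without reference to distance.

The group plot should therefore be an approximately flat band above zero from 5 to 12 cm. Individual slopes will scatter in both directions, with a mean near zero. The coupling increase will appear in the height of the line, probably smaller than the true neural increase.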